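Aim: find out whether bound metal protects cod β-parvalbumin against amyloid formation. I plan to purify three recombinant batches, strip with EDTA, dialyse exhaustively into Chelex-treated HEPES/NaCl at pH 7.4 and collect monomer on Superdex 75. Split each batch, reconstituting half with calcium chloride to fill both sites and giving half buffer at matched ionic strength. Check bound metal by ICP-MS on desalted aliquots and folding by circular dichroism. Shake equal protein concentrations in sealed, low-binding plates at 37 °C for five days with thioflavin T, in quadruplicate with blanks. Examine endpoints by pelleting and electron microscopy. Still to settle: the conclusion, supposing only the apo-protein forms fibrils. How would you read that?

Before crediting calcium, we need to see what else could separate the two halves. EDTA is the first candidate, since it can linger with parvalbumin and might affect aggregation or capture the calcium we add back. Exhaustive dialysis in salt followed by gel filtration makes substantial carryover unlikely, though. Both halves also share that history, and ICP-MS on desalted protein, supported by circular dichroism, should expose failed reconstitution.

Next comes the buffer. Chelex exchanges contaminating metals for sodium, and sodium can bind weakly to empty parvalbumin sites, so apo here means free of tightly bound divalent metal. That is still the comparison we want. HEPES binds little calcium and will not precipitate it, while matched ionic strength makes general charge screening a poor explanation. Collecting monomer before splitting also makes unequal starting seeds unlikely.

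Shaking does more than mix, because it renews the air–water interface and breaks fibrils into seeds, even in low-binding plates. Five days with trapped air may also oxidise cysteine and produce aggregation-prone dimers. Both halves face the same exposure, however. If calcium keeps the cysteine buried or prevents unfolding at a surface, that is a route to protection rather than a rival explanation.

Could we simply be missing fibrils in the calcium wells? Thioflavin T brightness depends on fibril structure, and the dye can influence assembly, but it is present in both halves. Pelleting and electron microscopy give us checks that do not rely on fluorescence, and would also reveal calcium diverting protein into amorphous clumps.

I would go ahead as planned and, with the metal and folding checks behaving as expected, read the result as good evidence that bound calcium protects cod β-parvalbumin against amyloid formation over five days under these conditions. I am fairly confident that the risk of an artefact is low. Stabilisation of the native fold is the likely mechanism, though that is less certain.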